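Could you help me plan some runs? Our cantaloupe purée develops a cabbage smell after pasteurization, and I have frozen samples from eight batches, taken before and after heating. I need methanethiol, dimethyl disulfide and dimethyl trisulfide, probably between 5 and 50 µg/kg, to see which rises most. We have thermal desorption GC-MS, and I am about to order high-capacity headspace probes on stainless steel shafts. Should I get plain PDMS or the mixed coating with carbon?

I would order thin-film SPME devices and glass-jacketed PDMS stir bars, and use one of each per vial. The coating alone won't tell you whether a sampler recovers thiols. Either steel probe can show no methanethiol at levels well above yours, and you may get an exaggerated trisulfide peak, so you could blame the wrong compound. The thiol may oxidize on steel, though that has not been established.

1. Bake the film and bar at 230 °C in nitrogen for an hour. Allow three hours before each reuse.
2. Weigh 3 g of melon into a 20 mL vial, add internal standard, and seal it with both devices hanging in the headspace, always at the same height.
3. Give them 150 minutes at 40 °C. Cooler extraction tends to cost recovery and precision. I would skip stirring in case it encourages oxidation, although that benefit is untested.
4. Put both into a single tube and desorb splitless at 50 mL/min. Start with 1.5 minutes at 30 °C, climb at 100 °C/min, and finish with five minutes at 240 °C.
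5. Refocus on Tenax TA at −10 °C, then take the trap to 240 °C for five minutes, transferring splitless to a 60 m wax column. You may be able to improve these desorption settings.
6. Build your curves in melon. From the slope S and the standard deviation σ of your lowest standard's response, calculate 3σ/S for detection and 10σ/S for quantitation. Back up anything under 5 µg/kg with spikes.

Other labs report mixed results, so test this before thawing the batches. Add only methanethiol at about 10 µg/kg, confirm that you see it, and check whether either polysulfide grows. A strong or mixed spike could mask trouble. Also try times from 60 to 180 minutes, and stop once the response flattens or scatter increases.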